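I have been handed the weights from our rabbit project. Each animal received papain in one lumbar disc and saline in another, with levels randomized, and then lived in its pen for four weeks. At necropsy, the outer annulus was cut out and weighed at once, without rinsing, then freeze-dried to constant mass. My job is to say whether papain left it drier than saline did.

Could the controls have gained water? In culture, control outer annulus can swell, making papain-treated discs look dehydrated at native water content. Labs differ on this, so anyone culturing discs should check against day 0 discs from the same animals. But these discs went straight from rabbit to balance and never sat in medium. The usual comparison is right. I will calculate water (%) as 100 × (wet − dry)/wet, subtract saline from papain within each rabbit, and report the mean difference with its confidence interval.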